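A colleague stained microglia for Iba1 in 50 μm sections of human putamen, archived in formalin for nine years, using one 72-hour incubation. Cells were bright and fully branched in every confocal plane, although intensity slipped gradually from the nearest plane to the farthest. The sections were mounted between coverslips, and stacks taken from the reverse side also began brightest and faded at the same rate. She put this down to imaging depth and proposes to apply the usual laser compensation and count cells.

Gradients like this arise because tissue scatters and absorbs light, so planes farther from the objective return less signal. Refractive index mismatch can add to the loss.

In brain fixed for years, it is fair to ask whether the antibody reached the interior. When it has not, labeling is faint or confined to the two faces, with a weak center from either direction. That pattern calls for one or two additional 72-hour rounds of fresh primary before anyone counts.

Here, however, the dimmest face became the brightest when the section was turned over, and neither view showed a central dip. The fading therefore follows the light path. Fully branched cells at mid-depth confirm that one incubation was enough for this antibody, and extra rounds would cost days without altering the optics.

Her interpretation is sound. She should set the depth compensation as usual, check that the nearest planes are not saturated, apply the same acquisition rules to all sections and her no-primary control, and proceed with the counts.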